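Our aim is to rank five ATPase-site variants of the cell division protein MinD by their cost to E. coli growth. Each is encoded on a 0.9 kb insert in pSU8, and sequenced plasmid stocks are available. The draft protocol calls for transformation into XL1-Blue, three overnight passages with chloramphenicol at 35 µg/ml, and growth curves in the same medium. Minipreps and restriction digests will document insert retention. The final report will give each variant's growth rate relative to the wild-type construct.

Ordinarily, an intact insert would qualify a culture for analysis, but that rule could let a costly variant appear mild. XL1-Blue carries IS10, and routine chloramphenicol doses can select burdened cells whose plasmids have acquired it between the cat promoter and coding region. Resistance probably increases, so the growth curve may reflect the altered backbone as well as MinD. The protocol will be amended as follows.

First, and most importantly, transformation plates, starters and assay medium will contain about 10 µg/ml. We will verify that this stops untransformed XL1-Blue and otherwise adopt the lowest concentration that does.

Second, the three passages will be reduced to one starter culture. Input DNA will be archived, and a verified IS10-free host will be considered as an alternative.

Third, every variant will be digested before and after the growth assay, since one amino acid change can make a construct susceptible. The enzymes must free the insert without cutting IS10. Insertion adds 1.3 kb, moving the backbone from 2.3 to 3.6 kb while the insert stays at 0.9 kb. Two backbone bands indicate a mixed population. We will watch for deletions too.

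Fourth, enlarged backbones will undergo PCR across the cat promoter and sequencing to identify IS10 bounded by a 9 bp duplication.

Fifth, we will check the dose directly, because the supporting evidence is sparse and may not extend to MinD. Separate lines at 10 and 40 µg/ml will be diluted 1:1000 each day for six days. Each day's minipreps will be run beside input DNA and a stable control plasmid.

Sixth, affected assay cultures will be reported, excluded from the ranking and repeated from clean clones at the low dose.

Growth cost will then be calculated as 1 − (variant growth rate ÷ wild-type growth rate), using verified cultures grown at the same concentration. Any variant that cannot be maintained unchanged will be left unranked.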